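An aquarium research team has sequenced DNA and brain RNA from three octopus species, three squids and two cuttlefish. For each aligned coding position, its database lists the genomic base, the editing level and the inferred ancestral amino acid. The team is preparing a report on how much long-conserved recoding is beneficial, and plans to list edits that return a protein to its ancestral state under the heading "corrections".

**1. What would a quick report along these lines get wrong?**

It would treat former tolerance of G as proof that G is now best. Beneficial editing also requires both variants to be tolerated, so both explanations predict frequent, strong restoration. Meanwhile, nonrestorative sites may now prefer G. The team should keep both kinds and look for the substitutions that must follow if editability has no value.

**2. How is that done?**

Work through each ancestor-to-descendant path separately.

- Omit the tested descendant from conservation filtering and editing inference, because a change to G hides past editing. Require editing in two other species, at least one descended from the ancestor, and average their levels.
- Count nonsynonymous and synonymous sites above 10% (N, S) and below 5% (Nw, Sw).
- Assume weak sites prefer A and stronger unwanted editing is eliminated at least as effectively. At most NA = S × Nw/Sw strong sites then prefer A, leaving at least NG = N − NA preferring G.
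- Measure nonsynonymous and synonymous A-to-G rates, RN and RS, at ancestral adenosines retained in two other species.
- Compare substitutions at strong recoding sites with NA × RN + NG × RS.
- Repeatedly draw all editing and substitution rates from normal distributions with binomial variances, then NA and both substitution counts from Poisson distributions. P is the fraction of totals no greater than the observed count.
- Remove a never-substituting share of N until the simulated median equals the observation. That share estimates the adaptive fraction.

**3. How far can the answer be trusted?**

Labs differ, for reasons still unclear, on whether ancient recoding sites become G more or less often than synonymous edited sites. Above all, vary species sampling and the ancestral editing rule one at a time. Also try other trees and thresholds. Because edited genes may evolve slowly, recalculate background rates within them, over 200 bases from recoding sites.

Overlapping paths are not independent, and short branches or small site sets give little power. A deficit neither identifies individual adaptive sites nor extends to weak or species-specific ones.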